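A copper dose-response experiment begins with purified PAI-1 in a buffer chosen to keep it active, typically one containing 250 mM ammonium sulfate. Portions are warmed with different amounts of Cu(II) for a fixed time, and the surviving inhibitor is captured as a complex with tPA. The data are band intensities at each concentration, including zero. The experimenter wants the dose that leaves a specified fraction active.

Without copper, active PAI-1 decays approximately as exp(−k₀t), because it spontaneously becomes latent. With copper, it decays as exp(−kt). Dividing the background-subtracted bands gives F ≈ exp[−(k − k₀)t], so the midpoint occurs where k − k₀ = ln 2/t. For 30 minutes, copper must add about 0.023 per minute to the rate.

The dose that achieves this depends on the buffer. At 37 °C it is roughly 150 µM in 100 mM ammonium sulfate, but exceeds 1000 µM in 250 mM. Retaining the stabilising buffer therefore flattens the curve, and normalisation cannot restore an effect that was suppressed.

It follows that holding and challenge need different buffers. Hold the protein cold at 250 mM, then exchange or dilute to 100 mM immediately before exposure. Test zero and 5–1000 µM copper at pH 7.4 for 30 minutes at 37 °C, plot F against log concentration, and interpolate the target.

These midpoints rest on limited data, so run a pilot at both salt levels. If the curve stays flat, check the final salt before raising the copper.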